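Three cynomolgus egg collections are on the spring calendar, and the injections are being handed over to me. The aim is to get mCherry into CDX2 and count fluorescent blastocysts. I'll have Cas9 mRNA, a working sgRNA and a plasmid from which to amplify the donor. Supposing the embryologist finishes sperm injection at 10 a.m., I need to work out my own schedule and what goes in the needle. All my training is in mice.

The main thing is to be at the microscope by 4 p.m. that same day, while they are still zygotes. My instinct is to wait for two cells, since that wins in mice. In cynomolgus embryos at this locus, it leaves far fewer positive. Could I compensate for the later genome activation by waiting until four cells? No, that stage does worst of all, even with every blastomere injected. A short G2 or closed chromatin might be responsible, but I don't need the cause to set my schedule.

Then there is the needle. Knocking down POLQ with CasRx buys about 25 percentage points, so it goes in from the first collection. I'll amplify and purify the donor with arms of about 800 bp. My 10 µl of RNase-free mix will hold 100 ng/µl each of donor, Cas9 mRNA and CasRx mRNA, and 50 ng/µl each of the sgRNA and four POLQ guides.

I'm blocking out 4 p.m. on all three dates to confirm two pronuclei and inject 1–3 pl per zygote.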